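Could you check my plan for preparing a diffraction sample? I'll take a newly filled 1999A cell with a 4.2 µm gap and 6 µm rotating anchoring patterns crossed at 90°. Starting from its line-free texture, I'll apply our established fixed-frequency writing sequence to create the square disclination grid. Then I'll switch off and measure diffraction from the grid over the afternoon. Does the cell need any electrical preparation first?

No, go straight to your writing sequence. Extra care is needed in these cells when you want to get rid of a grid that is already there. In that case, direct low-frequency drive can let part of it return after switch-off, and the reset to use is a downward sweep through the crossover, a hold below it and a check at zero field.

You are starting without lines and want to create a grid and keep it. No sweep is needed before writing.

Set the stage to the temperature your sequence was established for, and take a starting image. Apply the usual frequency, amplitude and duration, remembering that 1999A warms considerably under drive. Switch off and allow the texture to settle. Check that the squares cover the area your beam will illuminate, using a view without polarizers as well, since the lines can be faint between crossed ones. Then align the beam on a well-formed region and collect your diffraction data as planned.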